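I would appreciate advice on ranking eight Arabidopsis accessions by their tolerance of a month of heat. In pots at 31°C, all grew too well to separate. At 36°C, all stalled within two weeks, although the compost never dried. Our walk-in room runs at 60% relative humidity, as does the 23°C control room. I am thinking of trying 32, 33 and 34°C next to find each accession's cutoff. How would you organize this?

I would postpone the finer temperature steps. At 60% humidity, they could rank tolerance of dry air and put the cutoffs perhaps 4°C too low. Damp compost cannot guarantee that roots keep up with transpiration.

1. Add humidification until a logger on the plant shelf stays at or above 80% with the room hot. Confirm that the temperature still holds.
2. Pilot two accessions at 36°C, comparing 60% with 80% or somewhat higher. This matters because the recommended minimum comes from narrow experience and the water stress mechanism is unproven.
3. For the full ranking, raise seedlings at 17°C for seven days, then maintain at least 80% throughout every treatment above 32°C. Include 36°C, roughly the ceiling for vegetative growth in humid air.
4. Leave the control room alone. Its vapor pressure deficit of about 1.1 kPa nearly matches the 1.2 you will have at 36°C and 80%. Your failed run had double that.
5. Score new leaves over 25–30 days, since even growing plants will be sterile at 36°C. Quote each cutoff with its humidity.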